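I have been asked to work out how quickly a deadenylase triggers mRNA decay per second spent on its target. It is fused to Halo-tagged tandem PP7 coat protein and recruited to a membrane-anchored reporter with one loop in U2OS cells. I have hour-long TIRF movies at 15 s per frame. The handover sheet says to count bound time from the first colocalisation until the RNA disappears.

Everything depends on my denominator. The sheet assumes that the enzyme stays once it arrives, but the coat protein alone lasts only about 3.6 s on a single loop in these cells, with fresh molecules following. Counting the empty stretches would inflate bound time and make the enzyme look slow.

I will keep the long movies for decay and measure the fusion's binding separately, since it may behave differently. With about 1 nM ligand and 100 ms exposures every 0.3 s, I will segment visits with minimal bridging and fit the mean dwell τ, allowing for the detection limit and truncation. Before calling losses dissociation, I need the RNA to stay visible, laser power to matter little, and a weaker loop to shorten visits.

Bound time is then roughly τ × visit frequency × elapsed time. Sparse labelling hides most arrivals, so I must correct the frequency for labelled fraction and missed visits at matched expression. I can then divide decay events above the no-loop background by total bound time. Without that calibration, I will report decay per elapsed time only.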